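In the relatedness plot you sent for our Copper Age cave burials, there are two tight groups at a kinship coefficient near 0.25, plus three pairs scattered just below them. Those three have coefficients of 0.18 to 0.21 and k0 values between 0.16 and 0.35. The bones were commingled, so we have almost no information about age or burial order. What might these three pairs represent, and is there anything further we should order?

Most likely they are ordinary first-degree pairs, mainly full siblings, whose estimates have come out low. The two tight groups are provisionally parent and child (k0 near zero) and siblings (k0 near 0.25). True sibling kinship varies with a standard deviation of about 0.02, so 0.21 is plausible, and low coverage or contamination can pull it lower. A noisy parent and child is also possible, especially for the pair with k0 of 0.16.

The main alternative is three-quarter siblings, such as one man's children by two sisters. They average a kinship of 0.19 and k0 of 0.375, making them a real candidate at your upper k0 end. Half-siblings or other second-degree relatives with additional shared ancestry can also land nearby.

I wouldn't order lab work yet. First ask for SNP overlap, contamination estimates and confidence intervals for these pairs, plus a rerun on transversions. If one individual recurs among them, suspect that sample. Also check that bones from the same person have been merged, which adds coverage for free.

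Then request segment analysis with KIN, windowed mismatch plots and, where coverage allows, ancIBD, plus hapROH for inbreeding. Parent and child share one copy essentially everywhere. Full siblings share both copies over about a quarter of the genome, three-quarter siblings over about an eighth, and ordinary second-degree relatives almost nowhere. The sibling ranges overlap, so other relatives matter: full siblings must share a mitochondrial lineage and be similarly related to everyone except their own descendants. None of this needs ages or burial order.

Include both tight groups in that request before assigning generations. Even at good coverage, an overestimated k0 can occasionally put a parent and child inside the sibling group, collapsing two generations into one. Where the segments and mismatch plots agree, trust them over k0.

If the individuals in the three scattered pairs are below about 1x, deeper sequencing of their existing libraries to 1x or 2x is the best purchase, or capture if endogenous content is low. Radiocarbon dates would help phase the cave but rarely order relatives this close. Any pair that remains ambiguous is best reported as first or second degree, with the alternatives listed.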